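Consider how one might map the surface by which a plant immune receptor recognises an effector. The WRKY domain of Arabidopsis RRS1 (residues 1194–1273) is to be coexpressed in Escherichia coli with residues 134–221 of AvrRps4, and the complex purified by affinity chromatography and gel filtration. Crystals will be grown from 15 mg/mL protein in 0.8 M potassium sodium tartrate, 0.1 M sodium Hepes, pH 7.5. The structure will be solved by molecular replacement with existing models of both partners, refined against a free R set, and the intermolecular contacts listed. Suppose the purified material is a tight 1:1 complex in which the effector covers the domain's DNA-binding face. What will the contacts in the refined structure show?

The contacts will show the surface through which RRS1 binds AvrRps4. They should centre on the strand carrying the conserved WRKYGQK motif and its neighbours, which in WRKY transcription factors enter the major groove of DNA. Because that face is basic, we expect it to meet acidic and polar side chains on the effector's helices through salt bridges and hydrogen bonds, with some hydrophobic packing.

Could concentrated protein and 0.8 M tartrate have created this interface? For that to happen, a complex tight enough to survive affinity purification and gel filtration would have to come apart and crystallise in a different arrangement, which is unlikely. Here the proteins are already paired 1:1 before they meet the precipitant, with the DNA-binding face covered. The lattice will add other contacts, but these are usually smaller and are readily distinguished from the one occupying that face.

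The list can therefore be read as a map of the binding site, identifying residues to mutate and indicating that effector and DNA would compete for the same surface.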